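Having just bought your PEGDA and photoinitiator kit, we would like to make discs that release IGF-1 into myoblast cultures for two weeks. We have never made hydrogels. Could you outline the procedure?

Load the IGF-1 after curing, since initiator radicals may damage or tether nearly all of a dilute protein.

Start with 10% w/v PEGDA (about 4 kDa) in PBS, 0.05% photoinitiator and 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows release of basic proteins. Sterile filter, pipette 30 µL into 6 mm silicone moulds, 1 mm deep, and cover with glass to exclude oxygen.

Cure at 5 to 10 mW/cm², typically 1 to 3 minutes at 365 or 405 nm for LAP, or 5 to 10 minutes at 365 nm for Irgacure 2959 (use up to 0.5% if practice discs stay soft). Wash in sterile PBS for five days. Soak each in 150 µL of IGF-1, initially 2 µg/mL with 0.1% BSA, for 24 hours at 37 °C, then rinse only briefly.

IGF-1 is small and only mildly basic, so it may still leave within days. First measure cell-free release by ELISA, adjusting the soak until the medium reaches 50 to 100 ng/mL. Hold discs in inserts and replace them at each feed if release fades, including blank disc and soluble IGF-1 controls. If one disc must last throughout and these fall short, embed IGF-1 loaded PLGA microspheres.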